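A metabolite's sodium adduct can be much fainter than its main ion. Mass spectrometry software that drops low-intensity traces may keep the main ion but lose this companion, which it needs to infer the compound's mass. Downstream processing cannot restore it. Any early filter suited to strong signals risks discarding faint, real ones.

Exercise.

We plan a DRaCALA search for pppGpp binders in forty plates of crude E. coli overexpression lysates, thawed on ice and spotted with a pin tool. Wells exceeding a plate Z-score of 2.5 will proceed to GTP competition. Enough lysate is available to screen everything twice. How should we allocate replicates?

Solution. Here too, a threshold controls access to all further testing, so its errors fall on weak positives. Z corresponds to the intensity filter, and a modest selective binder to the adduct. GTP-binding proteins probably obscure that binder by raising background and spread, leaving the receptor list short.

The spectrometrist can switch off the filter, but here we can try reducing the interference. Whether plain repeats would do as well is untested. Before buying replicates with your lysate, spend it on two full passes, one without competitor and one with 100 µM unlabeled GTP, which can reveal otherwise missed selective binders. Score plates separately in each condition, accept Z above 2.5 in either, and replicate those candidates.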